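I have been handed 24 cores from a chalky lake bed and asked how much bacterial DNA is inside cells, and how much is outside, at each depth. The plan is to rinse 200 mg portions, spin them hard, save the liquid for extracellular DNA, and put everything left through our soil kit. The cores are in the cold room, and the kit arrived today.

That plan bead-beats the sediment too. Even at 200 mg, grains can cost more DNA than their attached cells supply. I'll wash in phosphate buffer, remove solids at 500×g, then pellet cells from the supernatant at 10,000×g and lyse only those.

Returning solids can help with soil, compost or sludge, yet sediment recovery can fall below 1%. Evidence is thin and labs disagree, so I'll spike replicates with whole gram-positive and gram-negative cells and extract pellet, solids and both together. If combining yields less than the pellet alone, the solids stay out.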